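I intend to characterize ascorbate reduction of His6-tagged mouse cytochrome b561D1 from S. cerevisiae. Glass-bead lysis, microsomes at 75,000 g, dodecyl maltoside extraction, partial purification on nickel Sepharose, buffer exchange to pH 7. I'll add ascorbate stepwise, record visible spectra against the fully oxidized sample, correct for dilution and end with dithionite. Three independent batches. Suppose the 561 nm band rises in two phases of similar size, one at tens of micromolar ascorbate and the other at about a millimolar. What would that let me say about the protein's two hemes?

Let's first ask what else could absorb near 561 nm. Yeast membranes contain cytochrome b5 and some mitochondrial cytochromes, and our purification is only partial. But to supply one of two similar phases, a contaminant would have to contribute about half the reducible heme after nickel enrichment. These proteins have no tag, and b5 and c-type cytochromes would pull the band toward 556 or 550 nm. Traces are plausible, especially in the dithionite endpoint, but half the signal is unlikely if both phases peak near 561.

Next we consider the handling. Imidazole from elution can bind heme, and detergent can loosen it, so could one phase be damaged protein? Buffer exchange removes most imidazole, dodecyl maltoside is mild, and this family holds each heme between two histidines. Displaced heme would generally lose the sharp band or become hard to reduce with ascorbate. Damage that consistently mimics a second, equally large phase is less likely than the two sites the protein is expected to have.

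Finally, ascorbate is a reactant as well as a titrant. Oxygen and traces of nickel or other metals can consume it, particularly at the low end, and the potential it imposes depends on its oxidation products. That can shift our midpoints, but slow loss at pH 7 would hardly split one transition into two separated by some thirtyfold. It does mean the concentrations are operational values.

So we can reasonably say that the protein shows two b-type heme centres contributing about equally, one readily reduced by ascorbate and the other needing much more. That fits the higher- and lower-potential hemes typical of cytochromes b561, and dithionite tells us how complete the reduction was. We should report apparent half-reduction concentrations. True binding constants, midpoint potentials and the membrane side of each heme would need separate measurements.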